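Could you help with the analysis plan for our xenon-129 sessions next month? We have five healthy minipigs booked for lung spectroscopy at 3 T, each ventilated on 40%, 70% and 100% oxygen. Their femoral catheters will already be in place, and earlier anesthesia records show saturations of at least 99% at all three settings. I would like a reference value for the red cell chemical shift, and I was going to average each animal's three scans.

Replace that average with a regression of shift on arterial oxygen pressure, sampled just before each scan. Unlike the human resonance, the pig's moves downward with oxygenation, and full saturation does not seem to stop it. Averaging would therefore hide a decline of around 2 ppm across your settings. Quote your reference value at a stated pressure, read from your own minipig curve. Because support for this effect is limited, randomize the order of settings and confirm that the membrane peak holds still while the red cell peak approaches it.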